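Each infectious Anaplasma bacterium builds one compartment inside a cultured cell, so counting compartments counts infections. By the next day, however, many have emptied, and the total comes out low. Microbiologists prevent this by adding a drug before release begins. Whenever the objects being counted can depart, a delayed census records only what stayed.

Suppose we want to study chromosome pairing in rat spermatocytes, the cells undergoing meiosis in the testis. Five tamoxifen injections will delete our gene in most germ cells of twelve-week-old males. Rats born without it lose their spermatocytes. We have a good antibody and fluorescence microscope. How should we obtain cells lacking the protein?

These cells may also depart before the census. Dying spermatocytes correspond to emptied compartments, and cells that escaped deletion stay behind, making a good knockout look poor. No holding drug is established here, so timing must do the work.

In mice, a protein can vanish from spermatocytes within days, without division, and the deficient cells can then die unreplaced. Rats may do likewise, so check. Sample every two days from the last injection through day 8, alongside tamoxifen-treated controls. Count spermatocytes per tubule and stain for the protein. Collect on the first day when most lack it and their numbers remain near normal.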